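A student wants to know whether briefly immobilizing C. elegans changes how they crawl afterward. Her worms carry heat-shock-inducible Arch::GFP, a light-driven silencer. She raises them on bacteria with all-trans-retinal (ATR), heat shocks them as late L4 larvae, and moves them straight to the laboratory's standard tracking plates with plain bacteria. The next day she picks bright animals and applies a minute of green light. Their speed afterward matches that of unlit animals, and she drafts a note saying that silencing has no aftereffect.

That note would report on silencing that probably never took effect. Her first check should be whether the worms stopped during the light.

**1. Why is being raised on ATR not enough?**

Arch needs ATR, and the feeding must overlap with accumulated protein. Free ATR appears to become insufficient within about 6 hours of withdrawal, whereas induced Arch needs about 12 hours to become fully effective. Her worms ran short while Arch was still building up, so she should expect essentially no paralysis. Picking bright animals cannot help, because Arch::GFP is about as bright without its cofactor.

**2. How should she repeat the experiment?**

She should seed plates with bacteria containing 500 µM ATR, heat shock late L4 larvae at 37°C for 30 minutes, and let them recover on those plates at 20°C in the dark. Testing belongs 12–24 hours after induction, since most of the response is gone by three days. If she needs plain plates, she should transfer at 24 hours, because loaded Arch keeps working for at least another day. Transfer between 3 and 24 hours needs its own pilot.

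She should calibrate the 550 nm light as power divided by illuminated area and run an intensity series. About half the worms should stop at roughly 2–5 mW/mm², and nearly all at 11–16 mW/mm².

**3. How can she confirm the explanation?**

She can feed her day-old induced worms ATR for at least 3 hours and retest them. Existing Arch loads in about that time, so restored paralysis points to missing cofactor. She should also run continuous-ATR and never-ATR groups, expecting her original schedule to resemble the latter.

These checks matter because the timing rests on limited evidence, with depletion inferred from behavior. Moving worms may still be weakly silenced, and other opsins, stages, temperatures or doses need fresh timing checks.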